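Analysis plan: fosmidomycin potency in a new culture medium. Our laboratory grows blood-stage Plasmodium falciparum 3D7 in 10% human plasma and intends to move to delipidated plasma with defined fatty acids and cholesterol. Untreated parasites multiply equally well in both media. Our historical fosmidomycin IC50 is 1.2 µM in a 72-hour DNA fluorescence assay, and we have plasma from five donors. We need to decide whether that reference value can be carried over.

Carrying the value over would probably overstate the new IC50 about threefold. Even 10% plasma supplies lipid, probably geranylgeraniol, that the parasite salvages for protein prenylation when fosmidomycin blocks isoprenoid synthesis. Untreated parasites do not need this supply, so equal growth cannot establish equivalence. Neither can the drug's low protein binding. We will measure the shift as follows.

1. Divide each donor's plasma into whole and delipidated portions, so that donor differences cannot hide the effect.
2. Remove the extraction solvent by dialysis. Add 30 µM palmitate, 30 µM oleate and 6 µM cholesterol to the delipidated medium. These support growth but cannot replace prenols.
3. Center the delipidated series on 0.4 µM, one third of our reference. Pilot twofold steps from 0.025 to 6.4 µM, adjusting until both plateaus appear.
4. Assay each pair together. Calculate R = IC50(whole) / IC50(delipidated) for each donor, average the log ratios and back-transform.
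5. Confirm salvage with 5 µM geranylgeraniol, extending the drug range upward to allow for a rise of tenfold or more. This dose suffices for rescue, but less may also protect.
6. Include a prenol kinase knockout if we can obtain one, with its range extended well over tenfold downward. It should show no rescue and little response to delipidation. If both lines shift alike, we will investigate other causes, including residual solvent.

Each IC50 will be reported with its medium. We will not call the delipidated condition salvage-free, because incomplete extraction or erythrocytes may still supply prenols. Lipid-rich albumin contains geranylgeraniol and cannot serve as that baseline either.

The threefold estimate rests on limited evidence, so our own ratios will replace it. Geranylgeraniol will be described only as the probable protective factor, and we will draw no conclusions about other drugs or patients.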